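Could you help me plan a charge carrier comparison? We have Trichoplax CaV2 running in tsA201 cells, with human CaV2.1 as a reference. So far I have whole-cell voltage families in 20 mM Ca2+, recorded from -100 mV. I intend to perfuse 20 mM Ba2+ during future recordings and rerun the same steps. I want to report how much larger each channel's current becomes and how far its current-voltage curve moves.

Your protocol needs one addition before you switch solutions: a 50 ms prepulse to -200 mV ahead of every test step. Trichoplax CaV2 gives stable responses in Ca2+, but in Ba2+ its current gets smaller as pulses are repeated. Even a minute at -100 mV between pulses does not prevent this. Your ratio would depend on pulse history, and an ascending Ba2+ curve would probably peak too far negative.

I would run the experiment this way.

1. Start in Ca2+ and select cells with roughly 100 pA of current, so that voltage error stays small when Ba2+ enlarges it.
2. Begin each sweep with a brief baseline at -100 mV, drop to -200 mV for 50 ms, and jump straight to the test potential.
3. Cover about -50 to +80 mV across sweeps. Use 200 ms steps initially, lengthening them if the current has not peaked.
4. Rest at -100 mV for 30 s between sweeps. Go faster only if repeated responses remain equal, since recovery from prolonged inactivation has a component near 40 s.
5. Exchange fully into Ba2+ and repeat. Use the identical waveform for both ions and both channels, which means collecting fresh Ca2+ families.
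6. Divide each cell's maximum Ba2+ current by its maximum Ca2+ current, and compare the voltages at which they occur.

Validate this early by repeating a +10 mV step in each ion, with and without the prepulse, and plotting amplitude against pulse number. The prepulse should level the Trichoplax Ba2+ series while leaving Ca2+ currents and human CaV2.1 unaffected. Follow the leak, as seals can suffer at -200 mV. A decline in both ions, or one that continues despite the prepulse, probably has a different source.

For Trichoplax CaV2, expect a ratio of about 1.5, similar to the human channel's, and a peak moving from around +20 mV in Ca2+ to around 0 mV in Ba2+. These settings work, but the mechanism is unexplained and better settings may exist.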